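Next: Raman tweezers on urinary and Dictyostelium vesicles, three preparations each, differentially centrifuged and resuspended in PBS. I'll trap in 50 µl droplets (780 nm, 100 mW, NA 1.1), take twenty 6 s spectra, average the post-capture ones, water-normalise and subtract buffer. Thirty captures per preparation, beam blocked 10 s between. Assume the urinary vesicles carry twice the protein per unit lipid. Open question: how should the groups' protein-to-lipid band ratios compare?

If your ratios came out wrong despite clean buffer spectra, I would look first at what entered the focus, since a PBS blank can't reveal material carried over with the sample. Free protein or DNA could contribute, but individual molecules aren't stably held by this trap. They would need to be at roughly milligrams per millilitre to compete with trapped vesicles, which is unlikely after pelleting and resuspension. Your pre-capture frames would also reveal any such dissolved background, including residual urea near the phenylalanine band.

Aggregates are harder to exclude, particularly because uromodulin can pellet with urinary vesicles. To distort the comparison substantially, though, they would have to supply a sizeable fraction of the trapped protein across many captures. An aggregate alone would stand out as protein with little lipid, while DNA would show bands near 785 and 1095 cm⁻¹. Filaments attached to vesicles could pass unnoticed and raise the urinary ratio somewhat, but they wouldn't reverse the ordering, and nothing here suggests that they would dominate.

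The other place I'd look is band assignment. The CH₂ deformation near 1445 cm⁻¹ contains both protein and lipid, and amide I overlaps the lipid C=C stretch near 1655 cm⁻¹. Using these mixed bands can noticeably compress a twofold difference. Phenylalanine near 1004 cm⁻¹ against a mainly lipid band, such as the chain twist near 1300 cm⁻¹, should follow composition more closely. Water normalisation cancels within each ratio, as does the number of similar vesicles in the trap.

You should therefore see a clearly higher protein-to-lipid band ratio in the urinary vesicles, approaching twice the Dictyostelium value with well-separated bands and broadly similar protein and lipid types. Expect a smaller difference in the same direction if you use 1445 cm⁻¹ as the denominator.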